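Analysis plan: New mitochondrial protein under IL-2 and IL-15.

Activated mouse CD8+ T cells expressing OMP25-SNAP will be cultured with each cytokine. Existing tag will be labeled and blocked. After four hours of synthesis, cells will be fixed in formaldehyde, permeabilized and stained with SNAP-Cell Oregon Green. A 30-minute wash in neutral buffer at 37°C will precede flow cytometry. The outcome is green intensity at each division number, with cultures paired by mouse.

A warm washout can understate synthesis when living cells continue delivering labeled mitochondria to lysosomes. These cells are fixed before the green dye is added, so autophagy cannot operate during the wash. We will keep the standard washout, and no bafilomycin chase is needed.

After confirming staining above tag-negative and freshly blocked controls, we will subtract the matching tag-negative median from each division gate's median. Cytokines will be compared within each mouse, and the paired difference will be reported with its confidence interval as new protein present at fixation.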